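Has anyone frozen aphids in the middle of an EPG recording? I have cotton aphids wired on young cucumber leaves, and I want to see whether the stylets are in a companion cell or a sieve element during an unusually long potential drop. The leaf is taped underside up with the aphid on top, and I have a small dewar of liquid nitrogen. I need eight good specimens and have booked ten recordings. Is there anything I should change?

Turn the leaf over, and book more recordings. In your present arrangement the nitrogen hits the aphid, which tends to wash it off and pull the stylets out of the cell you want to identify.

Mount the attached leaf on a holder that rotates, with an opening for the aphid and a contact for its gold wire. Once the insect has a foothold, ease the holder around until it hangs underneath. If it was already probing, make sure the trace carries on. When the long drop begins, keep recording and pour onto the face above it. The cold passes through the blade while the aphid stays out of the stream. Heap on powdered dry ice at once, then snip the leaf into 95% ethanol at −78.5 °C.

You should still expect to lose half to two thirds of your attempts, so eight specimens will take 16 to 24 freezes before any allowance for dissection mishaps.

This advice comes from hands-on work with thin melon leaves, with no measured comparison behind it. Try a small batch on cucumber and count the embedded stylets.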